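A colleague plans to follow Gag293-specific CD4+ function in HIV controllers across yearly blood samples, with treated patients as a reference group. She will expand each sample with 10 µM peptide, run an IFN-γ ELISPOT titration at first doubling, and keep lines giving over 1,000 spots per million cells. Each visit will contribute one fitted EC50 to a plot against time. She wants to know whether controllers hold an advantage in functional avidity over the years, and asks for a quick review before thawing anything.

Record the lowest positive peptide concentration next to the EC50 at every visit, and check it against response size before plotting a trend. For lines prepared this way, EC50s are similar in controllers and treated patients, at roughly 1.5 µM. Yet most controller lines still respond at 50 nM or below, where treated patients' lines seldom do. A small population of high-avidity cells is the probable cause, with the more numerous low-avidity cells fixing the midpoint. A plot of EC50 alone could therefore miss the very advantage she hopes to follow.

I would amend the plan as follows.

1. Dilute the peptide serially from 4 µM to about 10 pM, using the same steps for every year's sample. Every line must reach background before the final dilution. Extend the series if one is still positive there.

2. Put several no-peptide wells on each plate for each line. Confirm that backgrounds are comparable between groups and visits, since they set the threshold for a positive well.

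3. Fit the EC50 as intended, and also note the lowest concentration giving at least twice background.

4. Convert each reading to a fraction of that line's maximum: (spots − background) / (top spots − background). This step matters most for interpretation. Lines with bigger responses stay positive further down a titration, and controller lines give bigger responses. A year with a weaker culture could likewise look like a year of lost avidity.

5. Compare the scaled curves from all lines in each group, year by year, concentrating on the low doses.

Where the low-dose gap remains after scaling, she should report it alongside EC50 and follow both over time. Where the scaled curves coincide, she should keep EC50 as her avidity measure and plot response size as a separate outcome.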